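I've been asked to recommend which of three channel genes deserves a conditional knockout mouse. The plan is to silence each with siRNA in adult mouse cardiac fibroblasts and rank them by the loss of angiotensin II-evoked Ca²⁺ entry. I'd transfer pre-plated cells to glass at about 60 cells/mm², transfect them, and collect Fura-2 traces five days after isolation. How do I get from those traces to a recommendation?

The obvious move is to divide each knockdown's entry by the control's and pick the lowest ratio. But at 60 cells/mm², my denominator would be noise. Fibroblasts this sparse are myofibroblast-like by then, their angiotensin II-evoked release is weaker, and their entry is unmeasurable. We could commit a year of breeding to a meaningless ranking.

So I first need cultures above about 300 cells/mm². I'll resuspend the pre-plated cells at 1,000/µL and set 10 µL on each dry coverslip, no wider than about 6 mm. Complete attachment gives roughly 350 cells/mm². After 1–2 hours in the humidified incubator, I'll top up with 1–2 mL of medium.

On day 5, I'll image the patch centers, applying 100 nM angiotensin II without Ca²⁺ (with 300 µM EGTA) and then adding back 2 mM Ca²⁺. An siRNA that merely thins the culture could look like a hit, so I'll count nuclei too. I'll recommend the gene whose confirmed knockdown lowers entry most in dense fields matched to the controls.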